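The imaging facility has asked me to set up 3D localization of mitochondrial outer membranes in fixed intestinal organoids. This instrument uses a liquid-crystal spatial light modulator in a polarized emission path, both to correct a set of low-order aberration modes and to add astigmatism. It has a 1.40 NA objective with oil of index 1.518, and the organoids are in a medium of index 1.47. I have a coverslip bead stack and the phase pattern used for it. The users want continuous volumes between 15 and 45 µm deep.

I could simply add the bead pattern to each correction, but I need to think about what the correction leaves behind. The mismatch produces spherical aberration in proportion to depth, and this modulator is only removing low-order modes, just as a mirror would. The higher orders will make spots rounder, and the bead curve will squash each plane into a slab. Recalibrating would not restore precision, because a shallower curve turns the same width noise into a larger z error. I need more astigmatism as I go deeper.

1. I will fit the bead stack to get my reference curve of width difference, wx − wy, against z.
2. Every 5 µm in depth d, I will simulate a vectorial point spread function for the detected polarization. The path error is W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)], with ns = 1.47, ni = 1.518, NA = 1.40 and normalized pupil radius ρ.
3. I will refocus and subtract only the modes we actually correct. This matters most, because simulating perfect correction would just return the original setting.
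4. I will add trial astigmatism amplitudes, fit the spots with our localization software, and tabulate the best match to the reference at each depth. Another instrument's values would not transfer.
5. At each site I will measure depth, pre-correct spherical aberration, optimize on blinking molecules and add the tabulated amplitude.
6. I will record overlapping planes, assign z from the matched curve, correct drift and focal shift, and merge.

I have no direct evidence for this modulator, so a short test comes first. Spots must stretch in perpendicular directions across focus, stage steps scaled for focal shift must match fitted shifts, and shared mitochondria must coincide between planes. I will also warn the users that beyond about 50 µm, background may limit correction and detection whatever astigmatism I apply.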